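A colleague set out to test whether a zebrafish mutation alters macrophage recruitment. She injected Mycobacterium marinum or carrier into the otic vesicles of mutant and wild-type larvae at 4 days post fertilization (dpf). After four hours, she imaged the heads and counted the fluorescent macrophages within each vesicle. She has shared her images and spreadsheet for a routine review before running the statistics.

She should rescore the images first. Her boundary works at 3 dpf, but a day later macrophages enter less readily and cluster outside, where a genotype difference could go uncounted. This pattern rests on qualitative imaging, so she should inspect her own stacks for it.

Using pilot wild types, she should find how far from the wall infection raises macrophage density above carrier levels, then fix that distance for all larvae. Each larva's score becomes its existing count plus the cells in that band. She can then subtract each genotype's carrier mean and compare.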